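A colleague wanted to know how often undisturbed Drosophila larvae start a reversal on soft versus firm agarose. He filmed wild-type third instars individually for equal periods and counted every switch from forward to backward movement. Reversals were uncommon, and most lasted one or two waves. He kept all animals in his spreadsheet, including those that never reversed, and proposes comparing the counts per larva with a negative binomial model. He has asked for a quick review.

His approach is sound. Brief, scarce reversals are an obstacle when estimating backward cycle period or intersegmental phase, which require consecutive waves. For those measurements, a dental floss filament left tied around the thorax supplies longer bouts. His question, however, is how often undisturbed animals begin reversing, so even a single wave counts and zeros are valid observations. Constriction would change the very rate he wants to measure. He should fit the count model as proposed and report the rate ratio between surfaces with its confidence interval.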